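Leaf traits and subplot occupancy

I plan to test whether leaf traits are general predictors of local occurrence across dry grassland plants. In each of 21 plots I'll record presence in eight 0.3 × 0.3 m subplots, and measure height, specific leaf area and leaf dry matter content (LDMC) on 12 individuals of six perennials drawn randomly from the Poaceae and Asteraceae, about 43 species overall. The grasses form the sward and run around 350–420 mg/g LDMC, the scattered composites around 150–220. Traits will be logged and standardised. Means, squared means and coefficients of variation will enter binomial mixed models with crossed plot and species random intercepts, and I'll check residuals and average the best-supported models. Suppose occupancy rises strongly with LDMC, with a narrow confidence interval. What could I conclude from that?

I'm asking what this regression relies on. It suits species spread along a trait gradient, each providing a reasonably independent comparison. Shared ancestry often weakens that assumption only mildly, but here I have two families with no overlap in LDMC. Their midpoints differ by about 200 mg/g, while each spans only 70, so LDMC is nearly a label for being a grass.

I also know that the grasses form the sward. Tillering, clonal spread or grazing tolerance could put them in most small subplots whatever their LDMC. That would give me a steep line between two clusters even with no relationship inside either. The species random intercept doesn't rescue this, because it treats the 43 species as independent. The interval can be narrow and the residuals tidy while the evidence amounts to roughly one family contrast.

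I could conclude that these high-LDMC grasses occupy more subplots than these composites, but not that LDMC is a general predictor. I'd add family and estimate LDMC slopes within each, expecting a much less certain and probably weaker effect. Positive slopes in both would be encouraging. For the general claim, I'd sample more families and growth forms with overlapping LDMC, including sparse grasses and abundant forbs.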